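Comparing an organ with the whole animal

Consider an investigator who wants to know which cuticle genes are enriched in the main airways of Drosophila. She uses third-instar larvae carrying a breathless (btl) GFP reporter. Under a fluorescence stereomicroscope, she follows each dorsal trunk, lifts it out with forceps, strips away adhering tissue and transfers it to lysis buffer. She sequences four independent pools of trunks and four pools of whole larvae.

A btl label causes trouble when fluorescence alone selects the cells. In embryo sorts it brings along amnioserosa, lateral ectoderm and endoderm as well as midline, so even a midline correction leaves a mixture. Here, however, the tubes were recognised by their anatomy and removed by hand, and reporter activity elsewhere has no bearing on what entered the sample. The ordinary analysis therefore applies. Normalise the counts, test trunks against whole larvae across the replicate pools, control the false discovery rate, and report the significantly elevated cuticle genes as enriched in dorsal trunk.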